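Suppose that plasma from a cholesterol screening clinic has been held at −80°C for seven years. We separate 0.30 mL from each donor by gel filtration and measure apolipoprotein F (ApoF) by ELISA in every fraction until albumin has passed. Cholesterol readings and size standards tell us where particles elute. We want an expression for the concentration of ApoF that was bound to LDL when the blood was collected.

During prolonged freezing, ApoF leaves LDL for a new peak near 96 kDa, while the 470 kDa HDL-associated pool appears unchanged. Let B be the amount originally on LDL and R the amount released. The LDL peak now holds L = B − R, which approaches zero after years. The new peak holds R, so B = L + R.

Obtain L and R by summing concentration times fraction volume across their respective peaks. The original concentration is then (L + R)/0.30 mL. Evidence for exact recovery is limited, so call this a reconstruction and confirm that fresh plasma lacks the new peak.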